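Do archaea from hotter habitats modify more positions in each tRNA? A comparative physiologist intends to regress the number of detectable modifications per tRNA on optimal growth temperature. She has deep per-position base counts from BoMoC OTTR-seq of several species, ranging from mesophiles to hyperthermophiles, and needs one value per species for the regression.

Count only sites exceeding **10% misincorporation at G/C or 5% at A/U**, with adjusted p < 0.05 against that base's 75th-percentile rate. Tally weaker significant sites separately as moderate-confidence.

To see why, write observed rate ≈ modification signal + site background. Depth shrinks sampling error but leaves background, which at G/C often tops 5% and tests significant. Expected false calls equal unmodified sites times their passing probability, summed over bases. A uniform 5% therefore inflates counts in GC-rich thermophile tRNAs, biasing the slope upward.

The cutoffs themselves are empirical, so check them against each species' per-base background.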